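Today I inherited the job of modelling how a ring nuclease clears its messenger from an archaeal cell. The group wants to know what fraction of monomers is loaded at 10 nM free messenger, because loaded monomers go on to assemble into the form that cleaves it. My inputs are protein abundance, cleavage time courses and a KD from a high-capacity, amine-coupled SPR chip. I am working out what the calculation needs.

Occupancy is L/(KD + L), with L the free messenger concentration, so everything depends on that KD. On a packed chip, assembled enzyme can destroy bound messenger, adding turnover to the apparent off-rate. A KD inflated tens of times could make mostly loaded monomers look mostly empty, and my model would count cleavage twice.

Before modelling, I will remeasure on progressively sparser surfaces until the native KD levels off, confirm it with a non-cleavable analogue, and use that plateau. The bias is documented too narrowly for me simply to rescale the old number.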